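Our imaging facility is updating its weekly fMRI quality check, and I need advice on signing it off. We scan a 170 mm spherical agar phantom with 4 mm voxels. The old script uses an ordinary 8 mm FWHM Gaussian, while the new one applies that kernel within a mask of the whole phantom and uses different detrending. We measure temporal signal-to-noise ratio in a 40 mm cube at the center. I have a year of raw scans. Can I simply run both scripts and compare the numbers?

A direct paired comparison will work. Masking changes smoothing strength where a kernel meets the mask's boundary, as happens almost everywhere in thin cortex. Fewer voxels are then averaged at the same FWHM, and a fair comparison requires matching noise reduction. Even the corners of your cube lie about 50 mm inside the phantom, while the kernel's standard deviation is only 3.4 mm. Both scripts therefore use effectively identical weights wherever you measure.

Keep both kernels at 8 mm and process every archived scan with each script, using the same cube and discarding the same initial volumes. For each voxel, divide the temporal mean by the standard deviation after detrending, then average over the cube.

Plot the new-minus-old difference against the mean of each pair and against scan date. Report the mean difference and limits of agreement, calculated as that mean plus or minus 1.96 standard deviations of the differences. If there is an offset, look first to the detrending. Update your alert limits accordingly, and confirm that previously flagged sessions are still caught before signing off.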